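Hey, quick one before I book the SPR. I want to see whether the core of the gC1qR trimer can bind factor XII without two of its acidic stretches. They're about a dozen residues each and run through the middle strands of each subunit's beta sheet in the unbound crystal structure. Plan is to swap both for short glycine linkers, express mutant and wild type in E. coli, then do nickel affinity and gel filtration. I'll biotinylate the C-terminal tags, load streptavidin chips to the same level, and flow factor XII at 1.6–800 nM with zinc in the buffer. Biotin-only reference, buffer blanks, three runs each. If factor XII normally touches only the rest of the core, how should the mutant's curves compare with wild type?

The comparison depends on the mutant keeping the same core, so the position of those stretches matters most. A flexible surface loop can often be shortened harmlessly. Middle strands of a beta sheet, however, hydrogen-bond to neighbours on both sides and help pack the subunit together. Glycine is a poor strand former, and a short linker may not even span the gap, since a dozen extended residues cover roughly 35–40 Å. You would be doing this twice per subunit, six times per trimer. Because the sheets form the gC1qR ring, the damage would probably affect assembly too, and distort a factor XII site even if it lay entirely elsewhere.

Your purification would only partly protect you. Nickel resin captures misfolded tagged protein, and although gel filtration should reveal gross aggregation or loss of trimer, an approximately correct elution volume doesn't establish a native fold. Equal chip loading matches mass, not functional sites, and neither the biotin reference nor the blanks reports on folding.

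So I wouldn't expect matching curves, even if factor XII never touches those residues. Most likely the mutant will be insoluble, aggregated or poorly assembled, and whatever reaches the chip will bind weakly, not at all, or nonspecifically. That could falsely suggest that the acidic stretches are contacts. Before booking, recheck the residue numbers against the structure, since gC1qR also has flexible acidic loops that would be much better deletion targets. If your stretches really are in the strands, keep the backbone and neutralise a few exposed acidic residues at a time, sparing the zinc site. Confirm the trimer by SEC-MALS and the fold by circular dichroism and thermal melting. With an intact core, your hypothesis predicts broadly similar affinity and maximum response, perhaps with some shift in association rate from the altered charge.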